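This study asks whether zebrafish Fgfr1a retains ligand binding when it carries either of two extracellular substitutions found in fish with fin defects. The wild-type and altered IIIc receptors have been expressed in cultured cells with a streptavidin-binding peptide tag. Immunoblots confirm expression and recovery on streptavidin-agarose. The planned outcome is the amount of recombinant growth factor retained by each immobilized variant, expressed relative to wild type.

Most investigators would first try FGF1, since it recognizes all FGFR isoforms and is less basic than FGF2. We will begin with FGF2 because FGF1 can adhere strongly to streptavidin-agarose itself. Elution pools resin-bound and receptor-bound ligand, driving variant-to-wild-type ratios toward one. If background equaled the specific wild-type signal, an inactive receptor would appear half active.

1. About two million cells per sample will be lysed in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40 with protease inhibitors. Lysates will be briefly sonicated and clarified.
2. Receptors will be captured on equilibrated resin for one hour at 4°C and washed with lysis buffer, then PBS.
3. Each sample, and a matched volume of empty resin, will receive 5 µg FGF2 for one hour at 4°C without added heparin.
4. All beads will be washed with lysis buffer containing 0.3% Nonidet P-40, then PBS.
5. Laemmli eluates will be blotted for ligand and receptor.

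Analysis will proceed only if empty resin retains much less ligand than wild-type beads, because subtraction is unreliable when background dominates. Resin volume and wash number will be chosen to improve that contrast. This check is essential because the conditions have limited support and may not transfer to the fish receptor.

Binding will be calculated as (ligand on receptor beads − ligand on empty beads) / captured receptor, then divided by the wild-type value. Apparent equality will prompt a downward titration, since 5 µg in 500 µL is roughly 600 nM and may be saturating. Results will not be taken as evidence that a variant reaches the cell surface.

Should FGF1 become necessary, we will first screen supports and blocking conditions with ligand alone. Its background is unexplained and may differ with other supports, blocking or lower doses.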